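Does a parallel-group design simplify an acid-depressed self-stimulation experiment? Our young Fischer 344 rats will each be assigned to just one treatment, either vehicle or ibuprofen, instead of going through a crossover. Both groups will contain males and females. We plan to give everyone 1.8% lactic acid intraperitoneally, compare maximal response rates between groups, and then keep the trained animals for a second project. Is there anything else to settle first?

Your group difference will come from acid pushing responding down and ibuprofen preventing that fall. Without a fall there is nothing to prevent, however you allocate the animals. In this strain, 1.8% cuts maximal rate in females but not males, so pooling them would dilute a real drug effect.

Males do show the fall at 5.4%, and might with less. Don't use that strength in females, because the little evidence available suggests they can remain depressed for weeks, which would also ruin your second project.

Results differ between labs, so run a small pilot in both sexes. With baselines stable, inject saline, 0.9% and 1.8% on successive test days at 1 ml/kg, going up by small amounts only as needed. Before retesting or passing on any rat, verify that it has regained its original, pre-acid rate.

Use a common concentration if it gives both sexes a similar, partial dip that resolves. Failing that, a sensible option is one per sex, matched on the dip. Then randomize within sex and make two separate ibuprofen-versus-vehicle comparisons.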